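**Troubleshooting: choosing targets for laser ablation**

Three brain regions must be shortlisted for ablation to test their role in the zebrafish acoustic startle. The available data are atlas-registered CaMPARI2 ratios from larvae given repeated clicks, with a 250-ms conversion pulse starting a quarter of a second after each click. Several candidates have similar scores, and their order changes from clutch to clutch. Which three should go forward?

Hold the shortlist until you have remapped with later illumination. For an event as short as a startle, CaMPARI2 usually marks active regions best when the pulse begins 500-750 ms after the click. Your earlier onset tends to shrink enrichment and increase scatter, which can shuffle the rankings. Pooling more clutches would leave the contrast just as low.

1. Because the best delay is not settled across laboratories, first compare 250, 500, 750 and 1,000 ms in groups of about ten. Judge them on known auditory regions named in advance.
2. Remap at the onset with strong, reproducible labeling, provisionally 750 ms. Use around 100 pulses of 250 ms, spaced 45 s apart.
3. Give control siblings the same clicks, with each pulse finishing at click onset.
4. Score every region in every larva as log2(R / median control R), where R is red divided by green.
5. Confirm that auditory and reticulospinal areas score highly, then choose three candidates enriched consistently across animals.

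Before rejecting an unlabeled candidate, inspect its green signal. Even pan-neuronal lines can miss Mauthner cells.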